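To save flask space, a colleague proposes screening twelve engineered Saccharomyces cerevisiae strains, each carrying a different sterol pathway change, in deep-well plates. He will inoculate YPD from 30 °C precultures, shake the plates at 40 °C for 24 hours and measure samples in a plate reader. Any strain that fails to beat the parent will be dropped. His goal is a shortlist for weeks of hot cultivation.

The rule for dropping strains needs to change. A plate reader sampling the first hot culture has the same blind spot as a cuvette. In flasks of YPD at 40 °C, CEN.PK-derived yeast with its ERG1 replaced by the Kluyveromyces marxianus version does not detectably outgrow its parent, by 24-hour density, until daily passage three. A one-day cut would discard that real improvement. The existence and length of any delay remain open for his variants and plate format, so he should begin with repeated transfers and watch how the ranking develops.

He should give each strain, including the parent, five wells seeded from separate colonies, making 65 wells in all. Each starts at a cuvette-equivalent OD600 of 0.1. Every 24 hours, he should measure each well and reset it to 0.1 in a fresh plate at 40 °C. The transfer volume is 0.1 times the final volume, divided by the measured OD600. A supposed reading of 2.0 would require 50 µL of culture and 950 µL of medium.

He should compare each strain with the parent daily, carry all twelve through about seven passages, and draw up the shortlist once densities hold steady.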